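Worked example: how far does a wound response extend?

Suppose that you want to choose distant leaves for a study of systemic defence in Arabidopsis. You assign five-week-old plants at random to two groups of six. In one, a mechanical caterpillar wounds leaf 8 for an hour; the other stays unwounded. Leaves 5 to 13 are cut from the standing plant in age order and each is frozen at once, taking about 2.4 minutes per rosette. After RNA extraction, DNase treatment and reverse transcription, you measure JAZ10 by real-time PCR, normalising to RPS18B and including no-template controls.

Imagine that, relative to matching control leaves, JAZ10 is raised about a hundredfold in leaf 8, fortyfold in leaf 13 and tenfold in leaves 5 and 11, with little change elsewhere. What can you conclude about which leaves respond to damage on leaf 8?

Wounding a leaf sends electrical and calcium signals through the veins to connected leaves, where they trigger jasmonate synthesis. Jasmonate then causes JAZ repressor proteins to be destroyed, allowing genes such as JAZ10 to be transcribed. The signal can reach another leaf within a minute or two, but the transcript needs several more minutes to begin accumulating and tens of minutes to reach high levels.

Harvesting is also wounding, so could cutting the first leaves induce JAZ10 in the later ones? Signal travel, hormone synthesis and substantial transcription would all have to fit into 2.4 minutes, after which freezing has stopped everything. That is too short to produce rises of tenfold or more. Each control leaf is also cut at the same point in the sequence. Nor does the pattern follow harvest order: leaf 5 responds although it is cut first, while leaf 12, cut almost last, barely changes.

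You can therefore conclude that damage to leaf 8 induces a strong local response and a selective systemic one. Among the leaves sampled at one hour, leaf 13 is the strongest distant responder, leaves 5 and 11 respond moderately, and leaves 6, 7, 9, 10 and 12 show little JAZ10 response. This fits the vascular layout of the rosette, in which leaves five positions apart are directly connected and those three apart are linked less directly. Choose leaf 13 as your main distant leaf, with leaf 9 as a poorly responding comparison.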